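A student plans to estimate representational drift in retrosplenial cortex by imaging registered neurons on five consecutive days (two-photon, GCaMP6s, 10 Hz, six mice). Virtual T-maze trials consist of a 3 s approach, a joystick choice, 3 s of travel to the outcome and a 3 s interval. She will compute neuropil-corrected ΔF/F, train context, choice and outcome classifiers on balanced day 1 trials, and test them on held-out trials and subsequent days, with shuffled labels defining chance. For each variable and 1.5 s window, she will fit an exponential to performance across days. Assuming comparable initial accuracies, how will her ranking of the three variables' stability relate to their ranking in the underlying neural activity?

GCaMP6s converts spikes into fluorescence that rises over roughly 0.2 s and decays over roughly 1 to 2 s. Each 1.5 s window therefore contains current activity plus a fading contribution from just before it. A classifier trained on day 1 learns which neurons distinguish the trial types in that window, and it loses accuracy on later days as that pattern changes.

Could the slow decay mix trial phases enough to reorder the variables? That would require a variable's decoding to be dominated by carried-over activity that drifts at a different rate. Here the phases last 3 s, so carryover mainly affects the first window after a transition and has largely faded by the end of the second. Balancing the trials also prevents a lingering context signal from standing in for choice or outcome. Moreover, the indicator applies essentially the same filter to all three variables on every day. It blurs when information appears within a trial, over seconds, whereas the fitted decay measures how the contributing neurons change over days.

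With comparable initial accuracies, no variable has much more room than another to lose signal before performance falls, and the held-out trials provide a fair day 1 baseline.

Her ranking of context, choice and outcome should therefore match their stability ranking in the underlying activity, with the longest time constant marking the most stable representation, although near ties may be unresolved with six mice.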